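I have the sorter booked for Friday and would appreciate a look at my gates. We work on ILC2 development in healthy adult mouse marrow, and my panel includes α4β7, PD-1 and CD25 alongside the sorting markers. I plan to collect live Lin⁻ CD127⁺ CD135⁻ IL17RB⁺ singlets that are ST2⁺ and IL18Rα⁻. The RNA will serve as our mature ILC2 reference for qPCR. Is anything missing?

A hastily sorted IL18Rα⁻ sample would be mislabeled if you called it late committed precursors. Those cells lose α4β7 as IL17RB emerges but retain IL18Rα, so they need a Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ sort without α4β7 selection.

Your reference, though, calls for mature ST2⁺ cells. IL18Rα switches off after ST2 appears, so your negative gate selects the stage you want. Go ahead on Friday with the gates as written, set their edges with fluorescence-minus-one controls, and check purity before extracting RNA.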